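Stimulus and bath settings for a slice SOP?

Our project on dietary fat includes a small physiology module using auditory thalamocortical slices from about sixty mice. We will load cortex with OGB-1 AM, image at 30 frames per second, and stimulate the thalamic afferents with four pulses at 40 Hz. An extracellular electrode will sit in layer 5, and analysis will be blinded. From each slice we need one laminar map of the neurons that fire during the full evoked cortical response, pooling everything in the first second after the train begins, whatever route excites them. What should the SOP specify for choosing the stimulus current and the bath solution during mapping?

Four pulses at 40 Hz span 75 ms, and directly driven spikes follow each pulse within milliseconds. More than nine tenths of your window therefore comes after the input, when firing depends on recurrent cortical activity. Intracortical synapses greatly outnumber thalamic ones, so most mapped neurons will probably be recruited during a network burst lasting hundreds of milliseconds.

Frames of 33 ms and slowly decaying OGB-1 signals cannot cleanly separate direct from recurrent firing, but you are pooling both. Raising divalent ions or blocking NMDA receptors to isolate direct input would remove much of the response you want. Blocking inhibition would instead encourage epileptiform recruitment and erase laminar differences.

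Current matters because network bursts tend to be nearly all-or-none. Near threshold, a map mostly reflects how many trials happened to ignite, while somewhat above it recruitment should level off. The number of surviving afferents varies between slices, so one fixed current would not give equivalent drive across sixty mice. Your layer 5 electrode can locate each threshold. Much stronger currents risk antidromic firing of corticothalamic cells and direct spread into cortex, which favours a modest margin. Synaptic depression and the dye signal recover over seconds, so half a minute between trains should be ample.

Specify standard oxygenated ACSF at 32°C, with about 3 mM potassium, 2 mM calcium, 1 mM magnesium and no receptor blockers. In each slice, find the lowest current that evokes a sustained layer 5 network burst on five consecutive trains, then map at 1.2 times that current, with trains 30 seconds apart. I am confident in this approach, although the exact margin is a judgement.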